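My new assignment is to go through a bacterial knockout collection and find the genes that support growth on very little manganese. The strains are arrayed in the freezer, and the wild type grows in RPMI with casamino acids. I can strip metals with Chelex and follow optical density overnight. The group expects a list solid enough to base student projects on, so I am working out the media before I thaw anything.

My instinct is to change one variable and put back everything except manganese. But would the cells still feel the shortage? Many enzymes accept iron instead, and 1 µM iron can be enough to rescue a sensitive mutant. I would never know what I had missed. The precedent is slim and the mechanism unproven, so I'll pilot with a known sensitive strain, with and without iron.

My treated RPMI with 1% casamino acids therefore gets 1 mM MgCl₂, 100 µM CaCl₂ and nothing more. The overnights go in that as well, followed by a 1:100 dilution. Alongside the bare medium I need manganese, iron and zinc wells at 1 µM apiece, plus a replete well holding all three.

I'll score mutant OD over wild-type OD, blanks removed, ahead of the plateau. I'm looking for values under one that manganese lifts. If iron lifts them too, they stay on my list.

Can I call those manganese genes? Not yet, with three metals missing. I'll first require that calprotectin reproduces the defect and that its manganese-binding-deficient variant does not.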